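To turn stem cells into germ-cell precursors, one protocol gives the growth factor BMP4 in two stages. You might treat cultures denied the second dose as negative controls. Yet with certain rhinoceros cells they do best, perhaps because the first dose suffices.

Electrophysiologists meet something similar when they wash calcium away to revive the inactivated human channel TRPM2. An ordinary wash fails, probably because the little calcium remaining keeps the channel trapped. Both experimenters believe they have withdrawn something of which the system may still have enough.

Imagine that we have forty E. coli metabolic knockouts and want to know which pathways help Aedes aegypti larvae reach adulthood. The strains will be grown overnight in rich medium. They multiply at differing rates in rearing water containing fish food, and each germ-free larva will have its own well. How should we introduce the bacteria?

Ask what crosses from the preparation into the test, because leftovers can satisfy a need you hoped to reveal. You may want to inoculate heavily, in fairness to slow growers. But larvae digest bacteria, and that richly fed biomass is probably our equivalent of the first BMP4 dose. At 10⁸ CFU/mL, an important pathway can appear wholly dispensable.

We can't omit the bacteria, so we dilute them. Aim for 10³ CFU/mL, checking that wild type supports development: dilute a washed 10⁹ CFU/mL suspension ten-thousandfold and use 200 µL in 20 mL. Deal with slow growers by counting bacteria in water and washed larvae, and reserve 10⁸ for asking whether extra biomass rescues a defect.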